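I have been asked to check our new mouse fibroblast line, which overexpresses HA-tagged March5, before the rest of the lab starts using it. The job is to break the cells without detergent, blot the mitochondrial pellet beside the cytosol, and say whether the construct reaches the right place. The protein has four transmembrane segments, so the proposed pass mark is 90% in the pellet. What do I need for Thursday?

I should put the p97/VCP inhibitor NMS-873 in the lysis buffer, starting at 10 µM, and drop that pass mark. A substantial part of tagged March5 can come off mitochondria during preparation, so I could end up rejecting a perfectly good line. The suspected culprit is p97 continuing to extract it after lysis, which our protease inhibitors would not prevent.

I will split one harvest between inhibitor and vehicle buffers and keep both on ice. Once the nuclei are out, I will collect pellets at 3,000 × g and then 100,000 × g, saving the last supernatant. Equal cell equivalents get blotted for HA, TOM20, PMP70 and LDH. The released share is the supernatant signal over the total of all three fractions, and that total should match the input.

A smaller share with inhibitor would suggest loss in the tube. I need that comparison because the drug's benefit apart from the stepwise spins is unproven, and mouse cells may differ. I will judge the line only after staining intact cells too.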